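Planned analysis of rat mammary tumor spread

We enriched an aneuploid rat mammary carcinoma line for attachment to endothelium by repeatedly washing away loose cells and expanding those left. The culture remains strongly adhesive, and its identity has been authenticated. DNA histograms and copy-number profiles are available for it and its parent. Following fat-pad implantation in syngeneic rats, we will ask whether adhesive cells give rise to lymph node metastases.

Node involvement will be interpreted only after we establish which cells grew. Washing leaves some ordinary cells attached, and their descendants could dominate every lesion even though the culture stays adhesive.

We will identify DNA peaks that distinguish the selected population, sort them, and confirm their adhesion and copy-number differences. If no inherited marker emerges, we will barcode characterized clones before implantation.

For the implanted batch, each primary tumor and each involved node, we will calculate selected-population nuclei divided by all tumor nuclei. Samples will be unfixed and DAPI-stained, with doublets removed and G2/M overlap modeled. Normal rat lymphocytes will locate the diploid host peak for exclusion. Frozen portions will provide DNA for a second ancestry marker, since ploidy may shift.

Every lesion will be compared with the inoculum, and each node also with its own primary tumor, to show where any change arose. Only populations detected in nodes will be credited with metastasis. Loss of adhesive cells would not establish that they cannot spread alone, which would require implanting them after purification and retesting.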